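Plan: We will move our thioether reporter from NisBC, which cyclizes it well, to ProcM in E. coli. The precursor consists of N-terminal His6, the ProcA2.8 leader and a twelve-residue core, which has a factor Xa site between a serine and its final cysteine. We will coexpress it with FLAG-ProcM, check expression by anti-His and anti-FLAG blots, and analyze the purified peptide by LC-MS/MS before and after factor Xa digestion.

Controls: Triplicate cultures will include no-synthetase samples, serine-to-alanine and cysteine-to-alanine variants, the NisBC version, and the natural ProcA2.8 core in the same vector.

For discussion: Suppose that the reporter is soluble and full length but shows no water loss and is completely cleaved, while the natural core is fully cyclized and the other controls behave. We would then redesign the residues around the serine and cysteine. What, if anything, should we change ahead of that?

A missing water loss doesn't quite tell us that ProcM never touched the serine. ProcM first phosphorylates it, then eliminates phosphate to give dehydroalanine, and only then adds the cysteine. If our reporter stalls at the first step, it will be 80 Da heavier than the unmodified peptide. If it dehydrates but closes slowly, the dehydroalanine sits exposed to millimolar glutathione in the E. coli cytoplasm, and the resulting adduct would be about 289 Da heavier. Both products would be soluble, full length and completely cleaved by factor Xa, and neither would show the loss of 18 Da that we are looking for.

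These possibilities call for different redesigns. An untouched serine points to its neighbours or its distance from the leader. Phosphoserine points to poor elimination. A glutathione adduct means dehydration already works, so changing the serine's neighbours could spoil the good step when the trouble lies in ring closure. Our cysteine could also form a disulfide with glutathione, adding 305 Da, but that would come off on reduction and says nothing about ProcM.

Most other explanations are covered. Full cyclization of the natural core in the same vector shows that FLAG-ProcM is active and that the tagged leader is recognized. A soluble, full-length reporter argues against aggregation or loss of the final cysteine. The NisBC version shows that this ring can form and that our assay detects it, although NisB activates serine by a different chemistry, so it doesn't promise that ProcM will accept the sequence. We therefore have no reason to change the tags, leader, vector or expression conditions.

We think a poorly accepted core is the likeliest explanation, and the data we will already have can settle whether the serine was touched. If the main intact mass matches the unmodified peptide and the no-synthetase sample, the heavier products are ruled out as the main cause.

So we should change nothing in the experiment beforehand. Our one precaution is to read the spectra for the additions of 80 and 289 Da, checking that any such peak depends on ProcM and disappears in the serine-to-alanine variant. If neither is there, we go ahead with the redesign as planned, and if one is, we aim the same redesign at the step that stalled.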